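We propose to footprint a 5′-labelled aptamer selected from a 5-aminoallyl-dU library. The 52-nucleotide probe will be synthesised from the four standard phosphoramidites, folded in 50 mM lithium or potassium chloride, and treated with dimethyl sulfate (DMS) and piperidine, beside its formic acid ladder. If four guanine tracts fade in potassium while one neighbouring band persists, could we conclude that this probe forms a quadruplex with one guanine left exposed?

I paused over this paragraph because it assigns bands by trusting a chemical's selectivity. When a molecule carries an extra susceptible group, the treatment can generate products that imitate the intended ones. Aminoallyl-dU does this: it is cleaved in both the DMS and formic acid reactions after piperidine, and its band can be mistaken for an unprotected guanine.

That requires the residue to be in the treated DNA, however. It was in the library, but this probe contains ordinary thymine, and unmodified DNA follows the usual rules.

The proposed result would therefore support the conclusion for this probe. Read the ladder as A plus G and the DMS lanes as G, and score protection against lithium as usual. I request no additional controls.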